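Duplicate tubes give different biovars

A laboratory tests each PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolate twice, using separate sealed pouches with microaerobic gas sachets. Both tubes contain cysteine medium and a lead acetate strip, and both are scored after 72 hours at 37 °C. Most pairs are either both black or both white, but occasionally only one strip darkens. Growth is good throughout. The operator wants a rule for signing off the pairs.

The likely cause is slow H₂S production. Approximately one fifth of intermedius isolates test negative at 72 hours, and a borderline one may darken just one strip. Matching white pairs are also in doubt, since a slow isolate can be slow in both tubes. A third three-day test would share that weakness.

To correct this, hold every split or white pair until day five, maintaining the temperature and atmosphere. Most delayed reactions appear by then. Include an uninoculated tube in each pouch, because contamination can imitate a late positive. With clean controls and pure cultures, blackening at either reading identifies intermedius.

If a pair is still white, move to the L-cysteine transporter PCR, as longer incubation is untested. Sign off 310 bp as venerealis and 714 bp as intermedius, noting the negative strips and their incubation time alongside. Where PCR is unavailable, mark the pair as presumptive venerealis.

The later reading rests on limited evidence. Verify it in your pouches by comparing both time points with PCR, including known strains of each biovar.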